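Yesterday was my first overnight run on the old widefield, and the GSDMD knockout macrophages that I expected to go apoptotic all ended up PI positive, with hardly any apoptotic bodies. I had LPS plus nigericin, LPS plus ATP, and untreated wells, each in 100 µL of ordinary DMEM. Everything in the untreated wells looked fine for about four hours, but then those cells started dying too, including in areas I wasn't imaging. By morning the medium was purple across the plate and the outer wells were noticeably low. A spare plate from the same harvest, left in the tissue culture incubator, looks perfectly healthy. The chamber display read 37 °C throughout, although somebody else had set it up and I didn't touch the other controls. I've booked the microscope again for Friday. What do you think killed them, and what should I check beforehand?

Most likely the chamber had no CO2. Purple DMEM means the bicarbonate buffer went alkaline, and the low outer wells show evaporation added osmotic stress. Death in unimaged areas and the healthy spare argue against phototoxicity or bad cells.

Before Friday, check that the cylinder is open, gas is flowing at 5% CO2, the humidifier is full and the lid seals. Use 200 µL per well and fill the perimeter with PBS. Run untreated cells overnight, checking medium color and temperature with a probe. If CO2 is unavailable, use CO2-independent medium, since HEPES in ordinary DMEM is unreliable overnight.

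Don't interpret the knockouts yet. They can become PI positive through GSDME or secondary necrosis, so include wild type and image every 10 minutes, looking for shrinkage and apoptotic bodies before delayed PI entry. Judge shape mainly with 5 mM ATP, since nigericin can swell these knockouts despite active apoptotic caspases. This varies between labs, so compare both triggers on Friday.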